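When more DNA runs free on a gel, has a protein let go of it? Researchers often assume so after adding a small molecule. Yet that molecule may simply stop protein and DNA from clumping, which frees DNA too. Crediting the whole gain to release exaggerates the weakening of binding. Any reading fed by two processes overstates the one it is named for.

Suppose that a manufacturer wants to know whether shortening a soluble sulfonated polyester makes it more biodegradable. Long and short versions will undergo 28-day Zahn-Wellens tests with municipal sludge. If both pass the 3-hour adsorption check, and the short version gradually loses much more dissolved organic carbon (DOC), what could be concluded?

Here too, one number pools different routes. Lost DOC corresponds to freed DNA, biodegradation to true release, and sorption to the overlooked change in clumping. Either version could look more degradable than it is, and the short one's advantage might be nothing but stickier fragments.

The 3-hour check tests only the starting material. Pieces released later can probably cling to sludge or glass, although direct evidence is thin. The manufacturer could therefore claim greater removal, and no more.

To compare biodegradation, put each version in replicate sealed respirometer bottles, with blanks, at 100–500 mg sludge solids/L and 2.5–4 mg solids per mg test carbon. Measure oxygen uptake over 28 days, and initial and final DOC in those same bottles. Credit the shorter chain only if its blank-corrected uptake reaches a higher percentage of theoretical demand.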